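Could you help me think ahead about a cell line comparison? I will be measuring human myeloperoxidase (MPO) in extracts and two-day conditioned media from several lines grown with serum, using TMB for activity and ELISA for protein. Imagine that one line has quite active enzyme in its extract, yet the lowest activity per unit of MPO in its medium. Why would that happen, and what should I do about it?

Secreted MPO is irreversibly inactivated by hydrogen peroxide in the medium, including medium with serum. The ELISA goes on detecting it, and the extent of inactivation differs enough among lines to produce just that reversal.

Plan on 48 hours of growth with catalase, initially 0.5 µM, feeding with fresh catalase medium each day. Add 50 nM when collecting, though that alone would come too late. Trap MPO with immobilized antibody and wash away the catalase before TMB, and quantify antigen separately.

This is proven to protect MPO from HL60 and T47D, while support for MCF7 and MDA-MB-468 comes from working experience. For other lines, include cultures grown without catalase, giving them the collection dose too. Test catalase medium by itself and with purified MPO for background and carryover.

If both cultures match purified MPO, normal medium will do. If both remain low, confirm that your catalase works and use more. A rise in specific activity shows a benefit without identifying its mechanism, and in that case you should grow all the compared lines with catalase.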